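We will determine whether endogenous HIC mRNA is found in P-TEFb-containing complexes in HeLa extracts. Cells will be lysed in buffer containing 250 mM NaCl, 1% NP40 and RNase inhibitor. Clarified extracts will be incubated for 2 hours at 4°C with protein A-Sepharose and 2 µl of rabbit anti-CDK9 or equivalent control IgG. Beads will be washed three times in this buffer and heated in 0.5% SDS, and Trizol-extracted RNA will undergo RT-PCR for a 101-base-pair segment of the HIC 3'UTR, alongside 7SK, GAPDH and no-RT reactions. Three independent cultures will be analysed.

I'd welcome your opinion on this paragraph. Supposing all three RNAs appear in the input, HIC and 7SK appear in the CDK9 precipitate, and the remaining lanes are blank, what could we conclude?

Follow a HIC transcript through your protocol. At lysis it is released into cold, dilute extract, protected by RNase inhibitor, and spends two hours encountering beads and antibody. It could stick and survive three washes in 250 mM salt and detergent, and PCR would detect very little carryover. But it meets essentially the same surfaces in the IgG tube, which is blank, and the far more abundant GAPDH message stays out of the CDK9 precipitate. Background would have to favour both this RNA and this antibody, which is unlikely. The blank no-RT lanes exclude DNA.

During that wait, the transcript could also lose or exchange partners. Recovery of 7SK shows that P-TEFb ribonucleoproteins survive your conditions, and heating releases the RNA only after selection is complete. Association after lysis remains possible, although cold, dilution and salt disfavour it, and your claim concerns extracts anyway.

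You could conclude that endogenous HIC RNA containing this 3'UTR segment associates selectively with CDK9-containing complexes, most probably P-TEFb, in HeLa extracts. The paragraph is sound for that purpose. It would not establish direct binding, the contact site, or that HIC and 7SK occupy the same complex. A cyclin T1 precipitation would strengthen the P-TEFb assignment, and crosslinking before lysis would extend the claim to intact cells.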